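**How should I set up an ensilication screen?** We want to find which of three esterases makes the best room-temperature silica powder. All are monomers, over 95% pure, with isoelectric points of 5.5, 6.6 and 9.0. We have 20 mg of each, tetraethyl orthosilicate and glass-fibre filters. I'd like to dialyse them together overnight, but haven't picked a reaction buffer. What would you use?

**Best answer:** Dialysing together commits three different candidates to one condition. Whenever candidates have different working ranges, that penalises the ones it fits worst. Microbiologists meet this when ranking bacteria for iron-scavenging compounds on a single food source: an excellent producer can look negative because it needs another.

If you chose the standard 50 mM Tris at pH 7, you would favour your basic esterase and might discard two good enzymes. Acidic and near-neutral proteins can give virtually no filterable powder in it, probably because they draw in negative silica poorly.

Start those two in 50 mM glycine at pH 7.4, without Tris or additives, and watch the pH, since glycine barely buffers there. Capture can be nearly complete, but few proteins have been tested. So first compare glycine, Tris, and Tris with 20 mM calcium chloride, using 1 mL at 1 mg/mL and prehydrolysed precursor at 1:50. After an hour, spin at 14,500 × g and wash. Give each esterase the buffer that leaves least protein in supernatant and wash.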